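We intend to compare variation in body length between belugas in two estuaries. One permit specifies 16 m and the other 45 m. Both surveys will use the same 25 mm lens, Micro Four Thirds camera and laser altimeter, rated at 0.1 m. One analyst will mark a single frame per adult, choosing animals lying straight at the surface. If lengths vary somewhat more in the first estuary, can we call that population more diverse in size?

Differences between observers would be the standard objection, but you have only one analyst.

Look instead at how the groups are scaled: each by a measured range, with one range much shorter. An error of a given absolute size produces more percentage scatter at the shorter range, and that scatter adds to whatever real variation exists.

Your first estuary could therefore look more variable even if the populations were identical. A height error of 0.35 m contributes about 9 cm of scatter to a 4 m whale from 16 m, against 3 cm from 45 m. Sharper images won't remove it.

I chose that figure because dolphin measurements suggest an effective error of 0.3–0.4 m from a laser rated at 0.1 m. It is probably why their lengths are roughly two to three times more precise from 40–50 m than from 16 m, although the averages are similar. For belugas, treat this as a suspicion to test.

Moor a 4 m target at each site and photograph it on many separate hovers at that site's height, processing the images just as you will for whales. Repeat hovers over recognisable individuals too. Estimate measurement variance for each survey and subtract it from the observed variance before comparing populations. Better still, ask to fly both surveys at 45 m.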